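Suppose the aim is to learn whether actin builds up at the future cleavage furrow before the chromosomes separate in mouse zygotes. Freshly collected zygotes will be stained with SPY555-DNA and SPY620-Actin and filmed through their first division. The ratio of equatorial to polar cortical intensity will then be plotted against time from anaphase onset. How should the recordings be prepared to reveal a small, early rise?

A ratio of two faint signals is noisy, so this analysis depends on good labeling. Staining the zygotes as collected may waste signal, because they are reported to label much more strongly with this mix once acid Tyrode's solution has removed the zona pellucida. Whether the actin dye itself shares in the gain needs checking.

Divide siblings into two groups of about 10. Expose one briefly to acid Tyrode's and rinse it promptly in KSOM. Stain both in 500 µl of KSOM with SPY555-DNA at 1:1,000 and SPY620-Actin at 1:2,000 for 1.5 hours at 37°C in 5% CO2. Wash into KSOM with each dye at 1:1,500 and cover with mineral oil.

Image the groups at the same cell-cycle stage with identical, unsaturated settings, subtract background in each channel, and follow cleavage. If the stripped zygotes have a clearly brighter cortex and divide equally well, use removal for the furrow measurements. Then set exposures on zona-free zygotes, leaving room for the furrow to brighten, since clipped pixels would flatten the rise you are seeking.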